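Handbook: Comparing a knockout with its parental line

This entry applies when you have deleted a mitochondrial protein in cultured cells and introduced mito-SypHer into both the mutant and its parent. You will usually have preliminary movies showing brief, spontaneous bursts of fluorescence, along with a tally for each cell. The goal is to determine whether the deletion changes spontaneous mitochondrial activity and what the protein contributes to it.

A burst, or mitoflash, is the matrix becoming alkaline in response to a transient depolarization. A knockout can remove almost every flash while depolarizing as often as its parent. No calibration of SypHer will recover those missing events.

1. Record potential and pH together in every cell, because separate dishes cannot show which events coincide. Start with 20 nM TMRM for fibroblasts or 4 nM for HeLa. Excite SypHer at 488 nm and TMRM at 561 nm, taking at least one frame per second at 37°C.
2. Confirm that both lines have polarized mitochondria, sufficient TMRM signal and usable SypHer range. Weak signals can mimic silence.
3. Identify events using only TMRM. This is the essential step, since it includes depolarizations without flashes. Accept sharp, reversible decreases beyond a threshold set from baseline noise, and count a synchronous region once.
4. Examine the same region in SypHer, rejecting events caused by lost focus. Call an event coupled when SypHer rises above noise within about one frame of onset. Recovery need not match, as potential may return later.
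5. Calculate two values per cell: frequency = depolarizations / minutes, and coupling = coupled events / all depolarizations. A cell without events has zero frequency and undefined coupling.
6. Collect about 60–200 depolarizations per line in at least three experiments, then compare each measure separately. Frequency changes implicate initiation, while coupling changes implicate the pH response.
7. Restore the protein and remeasure both values to test specificity, allowing for partial rescue. Check cell health too, since apoptotic stress lowers coupling before cytochrome c release.

Low coupling does not identify a molecular cause and should not be taken as proof of a fusion defect. Findings vary between labs, so validate the approach in your own untreated parental cells, where coupling should be around 90% or higher.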